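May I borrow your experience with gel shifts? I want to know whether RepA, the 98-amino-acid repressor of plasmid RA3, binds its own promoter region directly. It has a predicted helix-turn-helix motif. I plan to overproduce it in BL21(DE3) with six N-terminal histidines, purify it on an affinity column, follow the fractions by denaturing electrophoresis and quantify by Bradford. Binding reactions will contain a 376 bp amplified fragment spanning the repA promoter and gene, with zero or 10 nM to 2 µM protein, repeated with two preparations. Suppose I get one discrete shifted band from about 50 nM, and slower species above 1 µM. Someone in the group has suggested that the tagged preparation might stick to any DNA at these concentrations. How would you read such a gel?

Your colleague's suggestion is reasonable, because DNA-binding proteins generally have some affinity for any DNA, and a histidine tag can add to it. The question is whether that could explain the band at 50 nM. A 376 bp fragment offers many overlapping nonspecific sites. If RepA bound them all similarly, you would expect a ladder or smear moving progressively upwards soon after binding began. Instead, you have one discrete complex over roughly a twentyfold concentration range before anything slower appears. That fits a preferred site filling first, with much weaker binding elsewhere. General stickiness is therefore a good explanation for the species above 1 µM, but a poor one for the first band.

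A co-purifying E. coli protein could also shift DNA. However, a contaminant at 1% would be present at only about 0.5 nM when your shift appears, so it would need very tight binding and enough molecules to shift a visible share of the probe. If both preparations look clean and behave alike, that is unlikely.

I would read the gel as good evidence that RepA binds this fragment directly, probably at a preferred site, with the slower species reflecting additional nonspecific binding or oligomerisation. To establish sequence specificity, include an unrelated fragment of similar length, which I would expect to remain free at 50 to a few hundred nanomolar. Because your probe also contains the gene, use a promoter-only fragment or an operator mutation before assigning the site to the promoter itself.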